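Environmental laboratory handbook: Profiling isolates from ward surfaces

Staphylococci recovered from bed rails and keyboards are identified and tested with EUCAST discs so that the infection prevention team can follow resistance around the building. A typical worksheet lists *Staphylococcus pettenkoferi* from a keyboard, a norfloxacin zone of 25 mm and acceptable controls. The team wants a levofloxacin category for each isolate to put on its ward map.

1. Compare the zone with what is normal for the species, and withhold the levofloxacin category if it is much smaller. *S. pettenkoferi* typically gives about 36 mm. The keyboard isolate passes the genus-wide 17 mm screen but is 11 mm short of normal, in a range where resistant isolates occur. Inferring its category could leave resistance off the map. Controls show only that the test ran properly, and say nothing about whether the cutoff fits this organism.

2. Measure the levofloxacin minimum inhibitory concentration (MIC) whenever this species passes with less than roughly 30 mm. A reduced zone raises suspicion, but it does not prove resistance. Also test isolates that fail the screen if their category is needed, because some resist norfloxacin alone.

3. Assign the category from the MIC. In EUCAST version 15, a value above 1 mg/L is resistant, while a value above 0.001 up to 1 mg/L is "susceptible, increased exposure" (I). If no MIC can be obtained, mark the map "not determined" and give the reason, so that nobody takes a blank as reassurance.

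4. Verify any disagreement with a second method, such as a gradient strip following broth microdilution. This guards against a faulty MIC, and mutations in gyrA and parC add support. Once confirmed, resistance takes precedence over the disc.

5. Review the trigger as isolates accumulate, since 30 mm is a working figure with little evidence behind it. Plot zones against MICs for this species only, including large zones and excluding repeats from one source. Place the trigger near the bottom of the main cluster. Divide the resistant isolates that passed at 17 mm by all resistant isolates to obtain the screen's miss rate.

6. Continue ordinary screening for *S. aureus* from the same surfaces, because the cutoff is well validated for it.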